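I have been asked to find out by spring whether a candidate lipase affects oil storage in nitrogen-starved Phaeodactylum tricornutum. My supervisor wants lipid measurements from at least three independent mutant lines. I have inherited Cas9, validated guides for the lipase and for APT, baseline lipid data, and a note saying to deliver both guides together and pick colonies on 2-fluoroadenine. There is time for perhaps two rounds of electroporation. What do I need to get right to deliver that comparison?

I should put 5 mg/L adenine into the half-salinity L1 selection agar, together with 1.53 mg/L 2-fluoroadenine (10 µM). The lipid comparison depends on finding several lipase mutants among the APT knockouts, and leaving adenine out would shrink that pool considerably.

My instinct objects. Why feed adenine to cells missing its salvage enzyme, especially when it makes normal cells sick? But what I care about is whether just-edited cells grow into colonies, and adenine helps them do so while the drug still works. Nobody has established why.

The support is fairly slim, so round one will double as my check. I'll allow two unselected days, plate equal portions with and without adenine, and put no-guide cells on each. Then I'll compare colony number times edited fraction per cell plated.

I must budget at least a fortnight for colonies, plus restreaking and genotyping both copies of both genes, since resistance doesn't prove a lipase edit. I'll keep APT-only lines as comparators for the oil assay. My wild-type stock stays in ordinary medium.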